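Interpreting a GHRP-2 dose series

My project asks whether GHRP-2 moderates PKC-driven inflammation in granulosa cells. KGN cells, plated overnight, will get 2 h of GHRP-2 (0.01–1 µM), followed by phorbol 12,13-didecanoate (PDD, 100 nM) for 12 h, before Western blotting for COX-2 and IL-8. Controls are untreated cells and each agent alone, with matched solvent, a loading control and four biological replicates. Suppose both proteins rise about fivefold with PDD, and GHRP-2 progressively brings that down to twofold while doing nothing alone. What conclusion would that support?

Let's put untreated cells at one, PDD at five and the top combination at two. The induced increase falls from four units to one, so we have removed about 75% of it, allowing for the semiquantitative nature of blots.

Could something run out? Even 10 nM peptide in a millilitre is about six trillion molecules, against roughly a billion to ten billion receptors on a few hundred thousand cells, so binding will not exhaust it. Prolonged phorbol exposure can downregulate PKC over hours, but the PDD-only cells have the same 12 hours and still show fivefold induction. Any additional downregulation caused by GHRP-2 would be a mechanism for its effect.

Could we be losing cells or protein synthesis generally? We compare equal amounts of lysate, so cell loss alone does not turn five into two. We would need a substantial shutdown of synthesis, which is unlikely with at most 1 µM of this peptide, especially if the loading control holds steady and the peptide alone changes nothing.

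Then we have IL-8 secretion. Export takes roughly tens of minutes to an hour or two, so a lysate at 12 hours mostly shows recent production. Making export about two and a half times faster could in principle give the same fall. But COX-2 stays in intracellular membranes and falls in parallel, so reduced induction or accumulation of both is much the simpler reading.

We can conclude that GHRP-2 pretreatment dose-dependently attenuates PDD-induced COX-2 and IL-8 protein accumulation in KGN cells, by about three quarters at the top dose, without detectably changing basal levels. That supports your hypothesis that it moderates PKC-driven inflammatory signalling in this granulosa model. The experiment does not identify the receptor or the step affected, and claims about secreted IL-8 or prostaglandins would need measurements of the medium.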